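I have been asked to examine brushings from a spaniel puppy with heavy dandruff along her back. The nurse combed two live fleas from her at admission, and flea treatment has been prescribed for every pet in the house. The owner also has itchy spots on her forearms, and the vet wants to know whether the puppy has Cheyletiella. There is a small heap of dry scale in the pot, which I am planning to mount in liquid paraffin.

A hurried look at the middle of the coverslip could call this puppy free of mites while one sits at the edge, so the scan needs to be complete. Does the preparation need changing too?

I hold back half the debris for wet blotting paper when no fleas have been seen and a trace of their dirt would decide treatment. In that situation, a lone fragment is easy to miss in oil and more likely to be noticed as a red halo. Here the nurse has already found live fleas, and treatment is settled. No flea dirt result could change that. Paper would tell me nothing about mites and would use up half of my material.

So all of it goes into liquid paraffin, as planned. I will remove the hair, spread the scale thinly, using a second slide if needed, and work across each coverslip in rows at ×40 total magnification with moderate light and a lowered condenser. I will record any mites or eggs. If I find none and suspicion remains, I will ask for more brushings.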